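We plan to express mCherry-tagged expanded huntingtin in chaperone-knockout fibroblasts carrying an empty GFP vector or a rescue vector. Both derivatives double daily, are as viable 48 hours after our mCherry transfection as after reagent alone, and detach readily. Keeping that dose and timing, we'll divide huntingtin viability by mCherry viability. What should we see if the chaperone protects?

Best answer: Dividing by another treated sample can hide damage when that sample is injured too. In cells with poor protein quality control, a tag can lower survival just in the knockout, lifting its ratio and disguising rescue.

That requires the denominator to fall. Yours matches reagent alone in both of the exact derivatives you'll use, under the same conditions, so there is no tag toxicity to cancel out.

If the construct is toxic and the chaperone protects, expect a ratio below one in the knockout and closer to one after rescue. Gate on mCherry-positive cells, measure dye exclusion at 48 hours, and normalise to each line's mCherry wells as planned.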